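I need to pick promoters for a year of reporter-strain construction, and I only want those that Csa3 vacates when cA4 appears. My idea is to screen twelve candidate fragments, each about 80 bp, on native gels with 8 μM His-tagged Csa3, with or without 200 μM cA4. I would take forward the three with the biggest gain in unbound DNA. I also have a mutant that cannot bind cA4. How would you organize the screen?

A quick shortlist could label all twelve promoters as responsive even if Csa3 vacates none of them. At your concentration the protein drags DNA out of solution, including unrelated DNA. Excess cA4 stops the visible precipitation, the likely source of the extra free probe, while the faint shifted band survives. Your mutant can show that an effect needs cA4 binding, but both explanations need that.

Organize the work this way.

1. Make an unrelated 80 bp fragment your thirteenth candidate. Give every fragment equal probe input and three lanes: DNA alone, DNA with protein, and DNA with protein and cA4.

2. Keep the wells in the image. Measure free DNA, complex, well and smear, and divide each by that fragment's DNA-only total. One minus the sum tells you how much is missing, which within-lane percentages would hide.

3. Ask where each gain comes from. Release should cost you complex. If the complex holds while well or missing signal drops, or the thirteenth fragment responds like the others, examine solubility.

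4. For that, leave 50 μM protein with 10 μM DNA at 20 °C for 30 minutes, without detergent, with and without 500 μM cA4. Loss of visible precipitate supports the same process in your more dilute screen, though it is not proof.

5. Clear your binding mixtures for 5 minutes at 6000 rpm. Assay protein and DNA before and afterward, because what you pipetted may no longer be there. If much is lost, start by trying less protein or different salt or detergent, and assay again.

6. Measure Kd by microscale thermophoresis for the candidates and the unrelated fragment, with no ligand, excess cA4 and a nonbinding analogue. Divide the cA4 value by the ligand-free value.

Let that last ratio choose your promoters. Build strains only for those whose weakening exceeds both replicate scatter and the analogue's effect, even if that leaves fewer than three.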